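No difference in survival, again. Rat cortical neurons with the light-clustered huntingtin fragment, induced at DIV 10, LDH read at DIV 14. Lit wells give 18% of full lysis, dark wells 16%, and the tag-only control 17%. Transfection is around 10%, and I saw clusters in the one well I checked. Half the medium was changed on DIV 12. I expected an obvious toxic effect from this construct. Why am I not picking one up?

Most likely, bulk LDH is too insensitive. With 10% transfection, killing a third of those neurons adds only about three percentage points, and your medium change discarded half the LDH released before DIV 12.

1. Score transfected neurons individually. Cotransfect a red or far-red fill and image the same fields daily, following about 100 cells per condition in each of three preps. Include lit tag-only wells to control for phototoxicity.
2. Check clustering in every condition. It may be patchy or transient in lit wells, or already present in dark ones.
3. Follow them for seven to ten days, since four may be too short.

If you need LDH, transduce most of the neurons with virus and assay the removed medium too. If single-cell survival also matches, these clusters may simply not be toxic.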